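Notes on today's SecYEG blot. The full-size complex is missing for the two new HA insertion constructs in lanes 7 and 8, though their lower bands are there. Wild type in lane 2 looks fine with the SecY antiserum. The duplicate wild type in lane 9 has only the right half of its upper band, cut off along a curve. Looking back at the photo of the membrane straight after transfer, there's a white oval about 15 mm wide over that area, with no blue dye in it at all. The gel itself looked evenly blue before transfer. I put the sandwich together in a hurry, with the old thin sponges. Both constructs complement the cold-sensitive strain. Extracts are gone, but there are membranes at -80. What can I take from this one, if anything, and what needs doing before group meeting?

This is almost certainly an air bubble in my sandwich. The gel was evenly blue, no dye reached the oval, and the wild-type band in lane 9 is cut off along a curve. I can't score the full-size complex in lanes 7 and 8 either way. The lower bands suggest both constructs are expressed, and complementation suggests they assemble.

Reprobing won't recover protein that never transferred, so I need a rerun, allowing about two days:

- I'll solubilize fresh extracts from the -80 membranes under the same conditions, saving some for an SDS blot.
- I'll load wild type on both sides of the constructs, with a duplicate set for anti-HA to distinguish them from any chromosomal SecY.
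- I'll use new sponges or extra filter paper for a snug fit, assemble under buffer and roll out each layer.
- Before blocking, I'll check that the blue has transferred evenly.

If the complex is still missing with both antibodies after a clean transfer, I'll try less detergent or digitonin, since a functional complex can be fragile once extracted. Failing that, I'll run a second SDS dimension, in case the epitopes are hidden in the assembled complex.

For group meeting, I'll show the complementation and the repeat if it's ready. Otherwise, I'll put the membrane photo beside today's blot and say that assembly is unresolved because of a transfer fault.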